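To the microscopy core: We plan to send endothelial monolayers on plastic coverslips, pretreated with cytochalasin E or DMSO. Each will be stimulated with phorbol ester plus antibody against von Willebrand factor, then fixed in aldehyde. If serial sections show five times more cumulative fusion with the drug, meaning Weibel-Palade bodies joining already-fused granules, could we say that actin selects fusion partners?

Reply: Both of your groups carry a tracer on the material whose behaviour you are comparing. Tracers can participate in that behaviour, and their influence need not subtract out. In yeast, a tagged prion fragment can abolish a mutation's effect on aggregate size, possibly by attracting chaperones.

Your antibody traps cargo, and cytochalasin slows its exit too. Here the combination manufactures a difference, so that result would not establish partner selection.

Actin disruption alone holds granules open for minutes but leaves cumulative fusion around 10%. It approaches half with antibody present, probably because retained cargo stalls clathrin-mediated membrane retrieval. Please send two more groups, drug and DMSO stimulated without antibody. We will label all four after fixation with antibody and 10 nm gold, without permeabilisation, and score the fraction of fused granules touching another. The new pair gives the drug's own effect, and subtracting that from the original pair's difference gives the interaction.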